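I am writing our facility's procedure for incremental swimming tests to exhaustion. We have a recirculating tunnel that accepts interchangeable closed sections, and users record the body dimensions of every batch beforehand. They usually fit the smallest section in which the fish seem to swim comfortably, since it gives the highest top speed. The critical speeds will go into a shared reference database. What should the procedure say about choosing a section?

Require a section in which the largest fish takes up about 2% of the cross-sectional area, with 5% as the upper limit when pump capacity forces a compromise. Apparent comfort and the familiar 10% allowance are both poor guides. Approaching that allowance, expect to lose up to about a quarter of the measured speed, even though the tail clears the walls. Adjusting for solid blocking makes up only a fifth or so of the deficit.

Have users follow these steps.

1. Estimate body area as A = π × depth × width / 4.
2. Select a square section with an internal side of at least √(A/b), using b = 0.02, or at most 0.05.
3. Set the screens four or more body lengths apart.
4. Record video from above, and flag repeated surging or tail beats that quicken without widening.

These limits derive from juveniles of a single species, and 5% has not been shown to be safe. Validate compact sections against one near 2%, with size-matched fish, individual calibrations and the same increments and endpoint. Two cramped sections can agree while both read low.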